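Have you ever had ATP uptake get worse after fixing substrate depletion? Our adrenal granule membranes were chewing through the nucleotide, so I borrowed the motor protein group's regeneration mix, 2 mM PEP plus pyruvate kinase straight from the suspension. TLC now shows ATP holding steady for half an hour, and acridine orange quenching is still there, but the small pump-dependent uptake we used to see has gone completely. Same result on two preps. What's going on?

The likeliest cause is the PEP. It inhibits nucleotide uptake in chromaffin granule membranes at concentrations far below your 2 mM, so it can keep the pump supplied while blocking the transport you're measuring.

Next comes the enzyme suspension, which is usually in about 3 M ammonium sulfate. Even a 1:500 dilution adds roughly 6 mM sulfate, which also inhibits the carrier. Your surviving quench argues against heavy ammonium carryover, but doesn't clear the sulfate. Also check whether the mix brought phosphate or much KCl, since either can suppress ATP uptake while a pH gradient and much of the membrane potential remain.

To separate these, use a short incubation, before depletion matters, comparing no additions, PEP alone, enzyme suspension alone and the full mix, each with a pump-inhibited blank. If only the suspension inhibits, desalt it into assay buffer. If PEP inhibits, switch to about 5 mM phosphocreatine with 20 U/ml lyophilised creatine kinase, and check that the same way. Keep chloride around 5 mM for 1 mM ATP, and retitrate it at other ATP concentrations, because the optimum rises with ATP.

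If your tracer is gamma-labelled, change to tritiated or alpha-labelled ATP, because regeneration rebuilds ATP with cold phosphate and specific activity falls while concentration holds.

Should both systems interfere, drop regeneration and use early time points or top-ups of neutralised MgATP at the same specific activity.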